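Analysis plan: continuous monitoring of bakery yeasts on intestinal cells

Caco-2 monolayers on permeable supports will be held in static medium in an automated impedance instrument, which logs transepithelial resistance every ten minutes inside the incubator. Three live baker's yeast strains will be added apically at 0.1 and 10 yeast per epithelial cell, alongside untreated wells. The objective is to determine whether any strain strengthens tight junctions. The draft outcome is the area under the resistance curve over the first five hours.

Living yeast will lie between the electrodes throughout those five hours. Harmless and damaging species alike tend to raise resistance for roughly six hours, even while junctions open. Accumulation on the surface is the suspected but unproven cause. Frequent automated readings carry the same bias, and no established correction exists. The draft outcome is therefore replaced.

**Primary outcome.** Lucifer Yellow will be added apically at 1 mg/mL with the inoculum. Basal fluorescence, F, will be measured at baseline and hourly for at least seven hours (excitation 425 nm, emission 540 nm). A pilot will fix the endpoint. Relative flux equals 100 × (treated F(t) − F(0)) / (control F(t) − F(0)).

**Interpretation.** Values reliably below 100 will support strengthening, and values reliably above 100 will indicate leakage. Early null results will be considered inconclusive.

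**Supporting outcomes.** Leakage will be attributed to junctions only if a cell-death assay shows intact cells. ZO-1 and occludin will be blotted in membrane-enriched extracts at two, four and six hours. Resistance will qualify wells before inoculation and be reported descriptively afterward.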